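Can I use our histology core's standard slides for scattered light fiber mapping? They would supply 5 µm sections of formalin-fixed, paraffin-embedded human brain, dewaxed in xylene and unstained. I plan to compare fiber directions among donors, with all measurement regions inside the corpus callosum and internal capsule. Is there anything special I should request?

These maps come from pairs of brightness peaks that fibers produce as the illumination direction rotates. In gray matter, xylene dewaxing can leave those peaks buried in noise. People who need that tissue scan in paraffin at a shorter exposure, or stain and accept that recovery may be partial.

Both of your structures are white matter, which still gives orientations after dewaxing, so you need no special preparation. Order the standard slides for every donor, set the exposure as you normally would and scan them.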